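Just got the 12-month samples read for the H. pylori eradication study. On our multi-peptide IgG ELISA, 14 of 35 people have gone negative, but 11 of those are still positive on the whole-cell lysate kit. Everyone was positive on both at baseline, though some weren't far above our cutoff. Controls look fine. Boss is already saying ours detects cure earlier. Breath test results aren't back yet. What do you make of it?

My bet is that your assay drops below its cutoff sooner because it has less signal to spare, which doesn't yet show that it detects cure. IgG falls slowly after eradication, and lysate kits, which see many more antibodies, often stay positive for years. Someone who started just above your cutoff needs only a small decline to cross it. If your peptides share a well, weak responses can disappear sooner still, probably because each peptide is too sparse for antibodies to bind with both arms.

Your boss could still be right, since antibodies to particular epitopes may fade faster. Drift between the baseline and 12-month runs is the other possibility, and strong controls can hide it.

While the breath tests are pending, I'd do the following:

- Compare baseline values for the 14 who turned negative and the other 21. If the 14 were mostly weak starters, the cutoff probably explains much of it.
- Rerun paired sera side by side in both assays, with a dilution series and a weak positive control. Similar fold declines point to a threshold effect, while a steeper fall on yours supports faster antibody loss. If the baselines now read negative, suspect drift or storage.
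- Dilute several baseline sera until they turn negative. If yours goes negative well before the kit, you have reproduced the pattern without curing anyone.
- Mixing doesn't always cost sensitivity, so test the 11 discordant sera on individual peptides beside the mixture, with known negatives to set a cutoff for each. Clear reactivity only on individual peptides suggests the mixture is missing antibody that is still there, so rebalance it toward the strongest peptides and recheck, or use separate wells.

Fix your cutoff and analysis before seeing the breath results, then compare how often cured and still-infected people turned negative. Most of the 14 could be cured simply because treatment usually works, so the treatment failures are the informative ones. Any who are negative on yours would have been falsely called cured, and with only 35 people you may have too few failures to settle it.

Also check that participants were off proton pump inhibitors for two weeks, and antibiotics and bismuth for four, before breath testing. For now, I'd report only "more frequent seroreversion at 12 months."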